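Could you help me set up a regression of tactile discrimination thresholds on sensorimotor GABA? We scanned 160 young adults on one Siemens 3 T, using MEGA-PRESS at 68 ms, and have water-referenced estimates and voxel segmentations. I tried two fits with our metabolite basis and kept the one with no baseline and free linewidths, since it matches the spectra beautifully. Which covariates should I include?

Check your predictor before choosing covariates. Without macromolecules in the basis, that beautiful match may mean GABA has spread over them and a separate 3.2 ppm signal, which could dilute your behavioural association.

Plot both fits' average components. Favour the one whose GABA avoids 3.2 ppm and whose baseline stays level beneath 3.0 ppm, even with conspicuous residual peaks. As an indirect check, rank-correlate each fit's tissue-uncorrected estimates with grey matter fraction, omitting bivariate outliers, and bootstrap the difference. Distrust a clearly weaker fit. Then run your regression, adjusting for tissue composition.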